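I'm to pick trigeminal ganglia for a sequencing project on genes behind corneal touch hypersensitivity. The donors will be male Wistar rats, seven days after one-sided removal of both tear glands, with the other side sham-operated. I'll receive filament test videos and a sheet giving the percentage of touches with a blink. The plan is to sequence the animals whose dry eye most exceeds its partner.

At one week, these dry eyes blink less than sham during pressure but often blink on release, so an overall percentage makes a reduced pressure response look like hypersensitivity. I could end up selecting for release blinks, whose cause nobody knows. I'll rescore each filmed press for a pressure blink, a release blink and either, then compare eyes with and without release blinks. Neither score is proven to be true sensitivity. If they disagree, the sequencing team gets both, and I won't label any ganglion hypersensitive from the overall percentage alone.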